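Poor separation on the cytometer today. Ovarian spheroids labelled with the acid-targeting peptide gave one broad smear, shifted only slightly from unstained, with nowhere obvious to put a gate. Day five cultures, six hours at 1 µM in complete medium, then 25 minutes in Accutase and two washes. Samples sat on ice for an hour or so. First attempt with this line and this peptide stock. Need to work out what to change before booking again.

My best bet is that I lost much of the signal during preparation. Assuming this peptide behaves like pHLIP, insertion is reversible, so 25 minutes in Accutase, two neutral washes and an hour's wait give it plenty of time to come off, and the proteases may clip exposed label. Next time I'll dissociate for about 10 minutes with gentle pipetting, wash once in cold buffer at pH 6.2 to 6.5, and run immediately in the same buffer. A matched neutral wash will show whether that helps.

The next possibility is weak labelling. Day five spheroids may be too small to be very acidic, six hours may be too short for signal to build in the core, and serum binds some of the peptide. I'll measure them, aim for about 500 µm if they stay compact with little necrosis, and compare 1 and 2 µM for 6 and 24 hours in low serum. The stock is also untested, so I'll check its concentration by absorbance, spin it to look for aggregates, and confirm the laser and filter match the dye.

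The quickest way to separate these is to skip the spheroids. Before booking, I'll label single cells for 30 to 60 minutes in serum-free buffer at pH 6.2 and 7.4, wash at the matching pH, and compare on the microscope. No difference points to the peptide or labelling conditions. If the acidic cells are bright, I'll put half through today's protocol and see whether they fade. If they stay bright, the spheroids probably lack acidity or the peptide needs longer to accumulate.

Even a good run may give a smear, because pH varies continuously from rim to core. Rim cells can also adsorb peptide regardless of pH, so I'll add a non-inserting control in a second colour, compensate, and compare probe-positive, control-negative cells with probe-negative ones instead of hunting for two peaks. I'll gate on live singlets, since dead cells soak up peptide, and bring unstained spheroid cells, single-colour samples and both pH controls. A brief Hoechst pulse before dissociation would mark the outer cells, letting me check in this line whether the inner ones carry more peptide. If the signal won't survive dissociation, I'll switch to cryosections.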